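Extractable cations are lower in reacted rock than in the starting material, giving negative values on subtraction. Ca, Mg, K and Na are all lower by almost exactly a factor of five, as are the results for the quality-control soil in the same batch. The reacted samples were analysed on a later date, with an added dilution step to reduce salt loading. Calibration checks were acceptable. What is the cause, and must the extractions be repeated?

The cause is almost certainly an uncorrected fivefold dilution, and the extractions probably do not need repeating. Weathering would not lower four cations by the same factor or affect the quality-control soil. Calibration checks would still pass because they bypass the dilution step.

To confirm and correct it:

- Check the bench record for the volumes used, such as 2 mL made up to 10 mL.
- Follow one result from raw reading to final value, making sure the factor is applied exactly once, in either the instrument software or the spreadsheet.
- Recalculate the batch, treating blanks according to their own dilution, and confirm that the quality-control soil returns to its accepted range.
- Check that the diluted readings were above the quantification limit, especially for K and Na.

If the records are unclear, or a factor was already applied, make fresh dilutions of a few retained extracts and the quality-control extract, and run them with matrix-matched standards. Re-extraction is needed only if this fails to resolve the discrepancy or no usable extract remains.

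After correction, the reacted and starting values will be nearly equal, so the change in extractable cations may be indistinguishable from zero. Small negative differences are then legitimate and should be reported with their uncertainty. To resolve a small change, measure both sets of extracts in one run at the same dilution.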